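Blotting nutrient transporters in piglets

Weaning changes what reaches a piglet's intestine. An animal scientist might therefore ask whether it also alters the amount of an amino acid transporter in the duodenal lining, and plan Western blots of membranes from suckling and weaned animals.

Mucosal scrapings are convenient, but mouse LAT4 can be too degraded in them to quantify, whereas washed villi give usable blots. Pig tissue therefore warrants a preliminary check.

Wash spare intestine in calcium- and magnesium-free PBS, rotate for 30 minutes with 2 mM EDTA, and invert in fresh PBS to free the villi. Work at 0–4°C with protease and phosphatase inhibitors. Scrape neighbouring pieces, one directly and one after inhibitor washes, then lyse and blot everything identically. Choose a preparation that retains full-length transporter, and scrape only if doing so matches the villi.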